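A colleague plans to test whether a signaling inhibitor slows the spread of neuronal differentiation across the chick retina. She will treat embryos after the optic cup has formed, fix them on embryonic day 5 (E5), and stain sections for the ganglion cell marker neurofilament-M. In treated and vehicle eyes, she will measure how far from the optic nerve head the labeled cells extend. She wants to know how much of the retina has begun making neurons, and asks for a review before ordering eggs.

A hasty write-up might call the labeled territory a map of ganglion cell production, which would claim more than the stain shows. In central chick retina at E5–E6, neurofilament-M also transiently labels cells bearing amacrine, horizontal, bipolar or photoreceptor markers. That matters whenever labeled cells are counted as ganglion cells, because a general change in neurogenesis can then look like a change in one cell fate.

Her question, however, is how far neuronal differentiation has spread. A young neuron of any class is evidence that differentiation has reached its position. Neurofilament-M is suitable for mapping that front once the optic cup has formed, so her plan is sound and needs no extra markers to separate the classes. The work should run as follows.

1. Assign each embryo a Hamburger–Hamilton stage at treatment and at fixation, and compare matched stages. Labeling spreads quickly, so equal incubation time is not enough.
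2. Cut sections through the optic nerve head in the same orientation in every eye, so that the same retinal regions are compared.
3. Stain treated and vehicle sections together for neurofilament-M, with a nuclear counterstain to show the full length of the retina.
4. Image with the same settings throughout, and code the files to hide the treatment.
5. On each side of the nerve head, mark the most peripheral labeled cell body, using one intensity criterion for all images.
6. Measure along the retina from the nerve head to that cell, and from the nerve head to the margin. Record both distances, and divide the first by the second to allow for eye size.
7. Average the sections from each embryo, and compare the groups with embryos as the replicates.

She should order the eggs, stain as planned, and report the result as the position of the neuronal differentiation front.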